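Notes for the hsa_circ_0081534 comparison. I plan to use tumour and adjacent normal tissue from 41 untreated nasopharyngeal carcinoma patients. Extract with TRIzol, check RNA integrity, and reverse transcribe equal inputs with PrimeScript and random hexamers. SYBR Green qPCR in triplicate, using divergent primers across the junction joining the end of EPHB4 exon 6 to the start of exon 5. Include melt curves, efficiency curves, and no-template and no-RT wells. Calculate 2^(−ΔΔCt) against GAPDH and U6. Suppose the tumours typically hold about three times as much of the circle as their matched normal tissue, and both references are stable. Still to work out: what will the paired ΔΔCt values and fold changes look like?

Divergent primers report exon 6 joined to exon 5, which does not strictly require a circle. A tandem duplication of those exons could produce a linear transcript with the same junction. To account for the result, however, that particular rearrangement would have to recur and be expressed in many of the 41 tumours, and there is no reason to expect that. Genomic DNA from such a duplication would normally retain intronic sequence between the exons, and any amplification from it would show in the no-RT wells. At worst this might explain an odd patient, so it does not alter the expectation for the cohort.

Random hexamers will prime the circle despite its lack of a poly(A) tail. For each sample, ΔCt is the circle Ct minus the reference Ct, and for each patient, ΔΔCt is tumour ΔCt minus normal ΔCt. With efficiencies near 100%, three times as much template crosses threshold about 1.6 cycles earlier.

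Paired ΔΔCt values should therefore centre on about −1.6, giving fold changes around 3, with each matched normal set to 1. GAPDH and U6 will give different ΔCt values but closely agreeing ΔΔCt values. Patients will vary, and a few may fall at or below onefold. As an illustration, one cycle either side of the centre spans 1.5-fold to 6-fold. Run the paired test on ΔCt values and report the geometric mean fold change, which should be close to threefold.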